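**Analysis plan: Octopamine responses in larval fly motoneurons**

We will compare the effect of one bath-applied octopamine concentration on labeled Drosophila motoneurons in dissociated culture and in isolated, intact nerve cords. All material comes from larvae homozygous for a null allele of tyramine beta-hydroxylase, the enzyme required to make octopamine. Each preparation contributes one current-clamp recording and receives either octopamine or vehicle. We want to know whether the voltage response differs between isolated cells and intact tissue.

A hasty result would average whole traces, so that extra spikes appeared as a sustained depolarization, and would count recording drift as a drug effect. We will therefore measure between spikes and correct against vehicle.

A further problem arises when tissue releases enough of a modulator to saturate its own response. An added dose then does little, and production must be suppressed before a weak response can be attributed to circuitry. These larvae, however, cannot synthesize octopamine. Neither preparation has an endogenous supply, so we will make the ordinary comparison without a synthesis-inhibitor group.

1. We will set criteria for baseline stability and recording quality in advance, and apply them blind to treatment.
2. We will remove spikes and their afterpotentials using the same rule for every trace.
3. We will measure the remaining voltage just before application and at 30 seconds and 3 minutes afterward. The later time will be primary, to allow for penetration into the cord.
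4. Each cell's response will be its later voltage minus its initial voltage.
5. Within each preparation type, the octopamine effect will be the mean drug response minus the mean vehicle response.
6. The main estimate will be the effect in cords minus the effect in culture. We will obtain it, with a 95% confidence interval, from the interaction term of a linear model containing treatment and preparation type, accounting for shared culture batches.
7. We will report starting potentials, firing rates and synaptic event rates separately, because busier synaptic input need not shift the baseline.

A clear difference will be read as an effect of the preparation on responsiveness in this genotype. If cords respond less, the candidates for follow-up will be drug access, opposing synaptic input and changes during culture. A wide interval spanning zero will be reported as inconclusive.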